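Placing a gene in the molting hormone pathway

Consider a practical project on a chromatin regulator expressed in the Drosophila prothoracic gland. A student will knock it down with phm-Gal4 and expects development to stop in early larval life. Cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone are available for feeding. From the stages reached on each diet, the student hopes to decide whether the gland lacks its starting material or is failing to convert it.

A hasty report would see second instars on cholesterol and declare a shortage of starting material. Yet broadly weakened larvae also mostly reach a small second instar on cholesterol or 7-dehydrocholesterol, and some do so unsupplemented. The likely explanation is that residual activity converts the added sterol into enough hormone for one molt. The informative comparison is with ecdysone at the third instar.

First, prepare pastes of 30 mg dry yeast, 57 µl water and 3 µl ethanol. Leave one plain, and let each of the others contain one compound: cholesterol (45 µg), 7-dehydrocholesterol (200 µg), 5β-ketodiol (450 µg), 5β-ketotriol (280 µg) or ecdysone (100 µg).

Next, set up replicate humidified apple juice agar plates at 25°C, each with 30 knockdown or control larvae. Add an npc1a knockdown as a positive control. Cornmeal with 40 µg/ml cholesterol rescues it, and the paste must be checked for the same ability.

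On day 5, note stage and size, keeping the cholesterol groups for further observation. Troubleshoot before continuing if either ecdysone or the positive control fails.

Then weigh differences in third-instar fractions against plate-to-plate variation. The ratio (precursor − vehicle)/(ecdysone − vehicle) offers a first summary, with values near one resembling ecdysone, although it has no validated cutoff.

An abrupt improvement between compounds suggests a limiting step between them, the pattern for mld. A steady improvement suggests broad weakening, the pattern for vvl and kni. For a new gene these readings need checking, since doses are unequal and uptake, stability or sterol handling may matter. To support pathway-wide loss, repeat at matched doses and measure biosynthetic enzyme transcripts in samples of 10–15 third-instar ring glands, using temperature-sensitive Gal80 to postpone RNAi until the second instar.

The student should suspect a shortage when cholesterol restores normal development, and count undersized second instars only as partial compensation.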